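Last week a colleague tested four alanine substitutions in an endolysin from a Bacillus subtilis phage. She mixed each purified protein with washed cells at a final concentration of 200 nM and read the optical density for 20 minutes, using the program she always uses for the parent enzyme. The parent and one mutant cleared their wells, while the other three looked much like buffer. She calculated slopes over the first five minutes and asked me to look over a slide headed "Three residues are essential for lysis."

The slide claims more than a 20-minute recording can show. Endolysin curves are often sigmoidal, and a mutation can stretch an unnoticeable initial delay beyond an hour. Such a mutant may still lyse rapidly once it starts and end up killing about as many cells as the parent. Her slopes may describe nothing but the wait.

The essential change is to record for at least three hours, and longer if any curve is unfinished. That duration rests on sparse evidence from one enzyme, and her proteins may behave differently. She should shorten the program only after watching the slowest one finish.

For the repeat, she should keep the concentrations equal, since dose affects the delay. Cells should start near OD 0.6, with a brief shake every five minutes and a reading every minute, or more often at first if the parent falls too quickly to capture. Enzyme-free wells must run throughout in every buffer. If the enzyme depends on cysteine, she should add parallel wells with 10 mM dithiothreitol, although improvement there would not prove that the protein had oxidized.

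After correcting for the decline in the controls, she should fit:

OD(t) = A2 + (A1 − A2)/[1 + exp((t − t0)/τ)]

The curve falls from plateau A1 to plateau A2, with midpoint t0 and width τ. Her new slide needs separate columns for lag, t0 − 2τ, and maximal rate, (A1 − A2)/(4τ), with the parent included. An immediate drop gets a directly measured steepest slope and a lag marked "unresolved." A fit to an unfinished curve should be set aside, and a flat trace should read "no lysis within three hours at 200 nM."

Finally, she should inspect the uncorrected traces, because correction can create apparent differences in final OD, and count survivors against time-matched controls at about one and three hours. The early count exposes slow killing, and the later one shows whether it catches up.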